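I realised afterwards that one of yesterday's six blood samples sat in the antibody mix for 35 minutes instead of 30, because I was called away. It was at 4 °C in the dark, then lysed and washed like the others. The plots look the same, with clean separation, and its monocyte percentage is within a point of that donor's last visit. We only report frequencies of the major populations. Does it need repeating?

No, it doesn't need repeating. Surface staining at 4 °C is close to its plateau by 30 minutes, so another five makes very little difference. At most you might get slightly brighter staining, which won't change the frequencies of well-separated major populations.

The clean plots and the agreement with that donor's last visit both support this. Note the 35 minutes in the sample record (as a minor deviation, if you work to a formal SOP), gate it as usual and report it with the other five.

When you next revise the protocol, consider giving a window such as 30 to 40 minutes, so that a brief interruption is already covered.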